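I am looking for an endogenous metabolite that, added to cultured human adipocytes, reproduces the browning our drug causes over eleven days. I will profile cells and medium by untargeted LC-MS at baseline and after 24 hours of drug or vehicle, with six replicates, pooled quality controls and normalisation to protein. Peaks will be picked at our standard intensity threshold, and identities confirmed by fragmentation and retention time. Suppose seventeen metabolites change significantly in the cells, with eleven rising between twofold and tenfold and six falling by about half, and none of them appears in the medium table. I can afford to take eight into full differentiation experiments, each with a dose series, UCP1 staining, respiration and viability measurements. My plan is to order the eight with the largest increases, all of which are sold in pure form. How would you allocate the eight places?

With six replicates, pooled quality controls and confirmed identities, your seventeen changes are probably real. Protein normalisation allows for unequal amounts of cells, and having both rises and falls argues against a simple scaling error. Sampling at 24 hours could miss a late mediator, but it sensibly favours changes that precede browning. Your ranking, though, assumes that a mediator must accumulate in the cells. A cellular level reflects production and uptake minus consumption and export, so one of the six that halved might be falling because the drug makes cells release it. Adding that compound to the medium could then mimic the drug. Its absence from the medium table does not exclude this, because a microlitre of cell contents released into a millilitre is diluted a thousandfold and could stay below your threshold. Many decreases will merely reflect consumption or reduced synthesis, but these data cannot tell you which.

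Before ordering, I would integrate all seventeen in the raw medium files by mass and retention time, with no intensity cutoff. I would also run a small targeted comparison with a related drug that does not cause browning, since even a large change may be unrelated to the phenotype. Give the first places to metabolites that change only with your drug or rise in the medium, whichever way they move in cells. If those checks do not separate them, split the places evenly, with four for increases and four for decreases.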